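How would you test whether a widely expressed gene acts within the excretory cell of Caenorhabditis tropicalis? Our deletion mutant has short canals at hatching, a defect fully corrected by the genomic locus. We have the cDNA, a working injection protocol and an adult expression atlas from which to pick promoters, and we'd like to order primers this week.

A background mutation would be the usual concern, but genomic rescue disposes of that.

I'd think harder about taking a cell's identifier from one setting into another, where additional cells may share it. In fly embryos, using the marker Eagle with an abdominal map picks the wrong thoracic stem cell, because the thorax has an extra marked one. Your atlas describes adults, whereas your gene acts in embryos. Rescue from unlisted cells would masquerade as autonomy.

I can only suspect this in your species, but the C. elegans excretory promoters pgp-12 and glt-3 do have wider embryonic expression, so their rescue at hatching isn't decisive. Order primers for several candidates, including the cleaner 785 bp C. elegans T28H11.8 promoter. Image each reporter in whole C. tropicalis embryos throughout canal formation, then drive your cDNA with the earliest one that stays confined to the excretory cell.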